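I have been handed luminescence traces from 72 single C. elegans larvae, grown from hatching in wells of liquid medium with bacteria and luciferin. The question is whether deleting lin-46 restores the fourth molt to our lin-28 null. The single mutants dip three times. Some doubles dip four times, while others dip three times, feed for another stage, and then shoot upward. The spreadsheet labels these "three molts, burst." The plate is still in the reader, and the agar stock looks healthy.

Before I accept those labels, I need to account for where the rise falls. Bursting does increase the light, but this rise sits where a fourth dip belongs. That can mark a molt in which the pharyngeal cuticle fails to come off.

The healthy stock settles nothing, since these doubles can look normal on agar and still fail in liquid. I need the very worms that made the traces. I'll stop the run, recover them by well number, and take some four-dip doubles for comparison.

Under differential interference contrast, I'll start with the head, looking for old cuticle attached through the mouth plug or a partly torn-out pharynx. Then I'll check the vulva for extruded tissue. Retained late embryos would argue against immediate death, though starvation could explain them without any vulval defect.

Wherever the head confirms it, I'll change the entry to three molts completed, four attempted, in liquid culture. That means partial suppression, which counting dips would have hidden. The source of the extra light is unknown, so unexamined wells stay unresolved.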